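When fluorine is measured as gallium monofluoride (GaF) by graphite furnace molecular absorption, vaporizing hotter than the molecule needs increases interference from calcium and phosphate. In simple solutions containing 0.1 mg/L fluoride, calcium at 200 mg/L has a negligible effect at 1300 °C but lowers recovery by roughly a fifth at 1600 °C. Phosphate at 400 mg/L phosphorus biases the result upward by about 20% at 1300 °C and about 50% at 1600 °C. Turning up the heat for a mineral-rich extract can therefore make the result less accurate. It also gains no sensitivity, because the GaF signal in standards and acid extracts of animal feed rises steeply to about 1200 °C and then falls more slowly.

The likely reason for the calcium loss is that calcium atomizes at the higher temperature and captures fluorine as CaF, although an effect on the chemical modifiers remains possible. Phosphate produces a structured spectrum that overlaps the GaF line at 211.248 nm and is much stronger at 1600 °C. This probably explains at least part of its upward bias.

Whatever the causes, choose about 1300 °C over 1600 °C. A workable setup uses a zirconium-coated platform on which gallium and a palladium–zirconium modifier are preheated to 1100 °C. After cooling, inject the sample with more gallium and sodium acetate, and pyrolyze at 500 °C.

The fix is partial. At 1300 °C, the smaller phosphate bias remains, and hydrochloric acid at 0.5–1.5 M suppresses the signal by about 10–30%. Diluting extracts toward 0.1 mg/L fluoride and calibrating by standard addition is a workable way to handle the remaining sensitivity changes. Standard addition cannot remove spectral overlap, so also inspect the spectrum. Feed extracts diluted to roughly 50–70 mg/L phosphorus show no visible phosphate structure at 1300 °C.

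How far these biases extend to other calcium or phosphate loads, mixed matrices, instruments or modifiers isn't established. For a different setup, compare replicate fluoride recoveries at 1300 °C and any hotter setting you are considering, each against an acid-matched standard at the same temperature. Add calcium and phosphate separately at your samples' levels, because their opposite biases can cancel.

A hotter program already validated for your matrix can stay. Otherwise, vaporize at about 1300 °C, and do not raise the temperature just because a sample is rich in calcium or phosphate.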